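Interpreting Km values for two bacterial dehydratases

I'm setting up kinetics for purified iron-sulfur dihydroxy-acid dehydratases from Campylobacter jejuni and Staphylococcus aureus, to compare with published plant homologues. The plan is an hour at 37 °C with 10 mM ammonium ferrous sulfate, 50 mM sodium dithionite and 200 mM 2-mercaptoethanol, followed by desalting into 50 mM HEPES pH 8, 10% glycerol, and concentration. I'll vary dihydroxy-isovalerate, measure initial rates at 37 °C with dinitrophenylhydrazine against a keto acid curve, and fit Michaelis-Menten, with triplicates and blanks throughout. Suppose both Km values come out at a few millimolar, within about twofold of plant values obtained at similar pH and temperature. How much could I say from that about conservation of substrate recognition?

My first concern is that the clusters may be incompletely restored or decay after desalting. Inactive enzyme lowers Vmax without shifting Km, however, so even 50% activation is harmless if it is consistent across substrate concentrations and rates stay linear, with the usual Mg2+ in the assay.

Could leftover reductant distort the colour reaction? Roughly 1% carryover followed by hundredfold dilution leaves about 20 µM mercaptoethanol and 5 µM dithionite, against roughly a millimolar of dinitrophenylhydrazine, so I expect little interference. Substrate need not run out either, since 5 to 10% conversion at 1 mM gives a readily measurable 50 to 100 µM keto acid.

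I also remember that Km includes catalytic rate constants as well as binding. Twofold corresponds to only about 0.4 kcal/mol if read as affinity, and differences in substrate stereochemical purity could account for that much, so I would not rank the enzymes.

I would say that both bacterial enzymes have an apparent affinity for dihydroxy-isovalerate similar to that of the plant homologues, which is consistent with conserved substrate recognition and modestly supports it. Claiming identical binding contacts or specificity would need structural comparison or additional substrates, such as dihydroxy-methylvalerate.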